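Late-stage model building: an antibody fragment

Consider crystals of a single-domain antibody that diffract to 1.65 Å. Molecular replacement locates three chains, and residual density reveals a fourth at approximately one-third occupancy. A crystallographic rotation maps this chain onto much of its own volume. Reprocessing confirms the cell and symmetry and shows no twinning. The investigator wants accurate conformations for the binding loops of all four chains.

Ordinarily one builds weak chains at a lower contour, but here that displays two inseparable images. Instead, construct a provisional triple-length cell containing the fourth chain once, without overlap, and three identically maintained copies of each ordered chain, all fully occupied. Reindex accordingly, using (3h, k, l) to triple a. Most importantly, assign free-R flags to the unobserved reflections too, preserving existing ones. REFMAC5 then substitutes calculated terms, resolving the images. Rebuild with strict geometric validation, since this map largely echoes the model. Finally, collapse to the measured cell, reset that chain to 0.33, refine and deposit.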